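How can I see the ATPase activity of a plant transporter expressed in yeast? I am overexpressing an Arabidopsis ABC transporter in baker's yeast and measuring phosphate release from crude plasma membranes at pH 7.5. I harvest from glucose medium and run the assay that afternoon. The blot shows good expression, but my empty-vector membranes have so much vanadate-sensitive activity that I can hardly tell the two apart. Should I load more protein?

More protein will raise both signals. Much of your control activity is probably the proton pump Pma1, which vanadate also inhibits and which your handling preserves very well. Glucose starvation takes away about 80% of its activity, and frozen storage about half, even in glycerol. Using both can make it undetectable.

1. Grow transporter and empty-vector cultures together, then hold the washed cells in ice-cold water for an hour.

2. Prepare membranes with 20% glycerol, set aside portions for protein assays and gels, and freeze the rest at −20 °C for several days. Match storage times and thaw only once, since an ABC transporter can itself lose up to about half its activity.

3. Set up replicate wells with no inhibitor, 400 µM vanadate or 40 µM oligomycin. Include same-day, unstarved empty-vector membranes as a positive control for Pma1. That is also the handling to use whenever you want to measure the pump itself.

4. Begin with 10 µg for 60 minutes at 30 °C, and adjust using nmol phosphate = specific activity × mg protein × minutes. Make 0–100 nmol standards with several below 10.

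5. Check suppression in the empty-vector membranes using Pma1 = (total rate − vanadate rate) − (total rate − oligomycin rate). Expect some vanadate-sensitive activity to persist, as it can consist entirely of oligomycin-sensitive background. A corrected value within replicate scatter means Pma1 is undetectable, although it does not prove complete inactivation. The formula fails with oligomycin-resistant transporters, so do not assume it works in membranes containing your plant protein.

6. Subtract the rate of identically handled empty-vector membranes from that of your transporter membranes. This difference is your estimate of transporter activity.

The evidence is limited to crude membranes from one yeast lineage, and more Pma1 activity may remain after −80 °C storage or near pH 6. Compare fresh and thawed portions from both of your strains to confirm that the pump fades and your transporter survives.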